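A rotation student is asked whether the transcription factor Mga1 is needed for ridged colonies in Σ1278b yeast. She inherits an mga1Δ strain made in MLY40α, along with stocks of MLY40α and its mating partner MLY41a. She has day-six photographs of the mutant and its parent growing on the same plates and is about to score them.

1. The natural first move is to score mutant against parent. Why would that mislead?

MLY40α has a RIM15 nonsense change, 1216G>T. Although barely noticeable alone, it magnifies the otherwise slight effects of deleting MGA1 or TPK2.

2. What should she compare instead?

She should sequence-verify RIM15 in MLY41a, delete MGA1 there, and grow that pair together.

3. How can she distinguish the interaction from the mild smoothing associated with MATα?

She should cross her new knockout to a differently marked MATα rim15Δ strain, then compare all four segregant genotypes within each mating type.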